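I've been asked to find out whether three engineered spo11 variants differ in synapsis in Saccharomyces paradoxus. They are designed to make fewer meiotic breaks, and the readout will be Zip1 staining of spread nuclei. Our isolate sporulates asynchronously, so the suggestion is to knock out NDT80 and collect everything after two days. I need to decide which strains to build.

The knockout would gather cells in prophase, but it would also give them extra time there. In S. cerevisiae BR1919-8B, 48 hours of arrest at 18°C lets some severe spo11 hypomorphs form synaptonemal complex (SC) in nearly all prophase nuclei, where it is normally rare and partial. Hands-on experience says other alleles scarcely change. I don't know whether S. paradoxus does this, but if so, real differences could shrink or grow, and my fully synapsing wild type would reveal nothing.

I can deal with asynchrony at the microscope. First I'll confirm that our Zip1 and Red1 antibodies work in this species. Then I'll sporulate isogenic diploids at a single temperature, in case the variants are cold sensitive, and run a time course to find peak SC. At that time I'll score at least 100 Red1-positive nuclei per strain, which roughly matches stages. Zero or one Zip1 line counts as none, two or more as partial, and lines throughout as full.

Whether this ranks variants better is untested, but it addresses their normal behavior. I'll build them with NDT80 intact.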